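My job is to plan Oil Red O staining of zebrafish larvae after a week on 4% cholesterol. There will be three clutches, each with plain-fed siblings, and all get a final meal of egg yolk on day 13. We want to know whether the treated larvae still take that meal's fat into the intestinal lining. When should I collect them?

Sampling only well-fed animals gives me pause, since a response can stay invisible when its trigger is missing. Pigment cells grown alone, for instance, can ignore an extract that works only alongside a hormone from their neighbours. If I were counting opaque livers, I'd fast these fish for 48 hours, because many responders look clear sooner.

But that trap requires the test to leave out whatever brings on the response. My subject is absorption, and its trigger is the meal. Gut cells load with droplets within hours of eating and then export the fat, so a long fast would erase my signal. I'll fix both groups a few hours after the yolk feed and stain as usual.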